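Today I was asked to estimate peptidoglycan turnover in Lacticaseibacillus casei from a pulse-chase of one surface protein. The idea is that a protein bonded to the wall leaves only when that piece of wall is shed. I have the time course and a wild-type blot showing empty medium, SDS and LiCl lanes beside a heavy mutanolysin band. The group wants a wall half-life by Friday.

Fitting the decay is easy, but does this protein really travel with the peptidoglycan? The blot tells me only that it is hard to remove. I could see those same lanes in cells lacking sortase altogether, because digestion releases tightly held proteins too. Such a protein might detach or rebind during the chase, distorting my half-life.

I therefore need a sorting-motif mutant, or a strain with every sortase removed. A housekeeping knockout could leave pilus sortases active. I will fractionate mutant and parent together, normalize by optical density times culture volume, and confirm that both washes work on known non-covalent binders.

If the mutant loses protein to the medium or washes, I have support for anchoring, however prominent its digest band remains. If the strains look alike, I still do not know, and I will need SDS-boiled purified walls or mass spectrometry of the linkage.

On Friday I can give the half-life of a tightly wall-associated protein. Calling it wall turnover must wait for that control, and for a check that proteolysis is not removing the label.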